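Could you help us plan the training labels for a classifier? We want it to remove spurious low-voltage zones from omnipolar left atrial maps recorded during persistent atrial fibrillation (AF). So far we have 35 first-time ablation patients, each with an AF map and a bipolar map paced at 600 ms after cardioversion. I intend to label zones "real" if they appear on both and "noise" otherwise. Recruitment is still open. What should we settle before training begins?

Add a map paced at 250 ms to your protocol before labelling anything as noise. Some atrial tissue gives normal signals at slow rates and small ones at rates near AF. Expect roughly nine in ten zones that vanish at 600 ms to come back with fast pacing. Your proposed labels would therefore teach the model to erase reproducible abnormalities.

1. In new patients, collect full bipolar maps between cardioversion and ablation. Do 600 ms before 250 ms, since fast pacing may restart AF. Use one catheter, one set of settings and one pacing site, such as the proximal coronary sinus.
2. Keep only beats captured 1:1, and pause for any fall in blood pressure. Where 250 ms cannot be sustained, log the shortest tolerated interval and handle that patient separately.
3. Match point density across the three maps, and pair points within 3 mm along the surface. Apply 0.5 mV throughout for low voltage and 0.2 mV for very low voltage.
4. Label AF zones fixed when low at 600 ms, functional when normal there but low at 250 ms, and unconfirmed when normal on both references. Vanished zones in your existing 35 patients are indeterminate, so withhold them from training.
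5. Tabulate each label. Your reproduced fraction is fixed plus functional, divided by all AF zones tested at both rates.
6. Audit the labels. AF voltages should lie closer to the fast map than to the slow one, and functional sites should show greater conduction slowing than normal tissue. See whether labels survive different overlap rules and a second pacing site.

You may end up with few unconfirmed examples, so count them before committing to a classifier. Do not assume the labels carry over to paroxysmal AF, repeat ablations or bipolar AF recordings. They describe reproducibility and establish neither fibrosis nor a need to ablate.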